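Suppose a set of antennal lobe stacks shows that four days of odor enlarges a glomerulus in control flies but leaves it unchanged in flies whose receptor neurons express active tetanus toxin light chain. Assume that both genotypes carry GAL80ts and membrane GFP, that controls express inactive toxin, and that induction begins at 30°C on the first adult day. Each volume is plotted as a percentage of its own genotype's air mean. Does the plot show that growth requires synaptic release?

It does not yet show that. This toxin can damage olfactory receptor axons despite adult-only expression, and an injured glomerulus may also fail to grow.

1. Inspect the axons blind and replot raw volumes. Setting each air group to 100 percent erases any shrinkage that occurs without odor.
2. Compare damage between genotypes. Damage in both suggests heat, overexpression or background, whereas damage confined to active toxin calls for gentler induction.
3. For that repeat, keep adults at 17°C for eight days, then expose them at 27.5°C for about four days. Omit the wait if you are studying early adulthood. Older flies and cooler induction seem to fare better, but only anecdotally and with one driver, so inspect the axons again.
4. Image projection neuron responses, because you need the mildest induction that still blocks output.
5. Use a second silencing method if the axons look healthy only when transmission returns, since release itself might maintain them.

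Conclude that growth requires release only when it is lost in flies with intact axons and a confirmed block.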